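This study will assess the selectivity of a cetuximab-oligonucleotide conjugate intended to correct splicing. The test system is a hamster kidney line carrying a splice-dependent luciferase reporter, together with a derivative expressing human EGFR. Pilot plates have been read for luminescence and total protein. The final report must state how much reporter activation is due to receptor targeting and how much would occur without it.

The host is a hamster, so its own EGFR may bind cetuximab even though mouse EGFR does not. We will therefore measure background by competition within each line.

Both lines will receive vehicle, conjugate alone, or conjugate with free cetuximab present from one hour before dosing until harvest. We will titrate the competitor around 80 µg/mL and use a concentration on the inhibition plateau.

Readings will be normalized to protein and corrected for each line's vehicle blank. With U denoting unblocked and B blocked activity, the endpoints will be U − B and (U − B)/U. Targeting selectivity will be U/B in the engineered line. Using parental activity as the denominator could substantially understate it, and the difference between lines estimates only the gain from adding human EGFR.

Parental activity will be called nonspecific only to the extent that it resists blocking. Controls will comprise an isotype competitor, an irrelevant-antibody conjugate, and cetuximab staining of parental cells. Because evidence for hamster recognition is sparse, we will describe reproducible parental inhibition as suggestive unless knockdown confirms the receptor's role.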